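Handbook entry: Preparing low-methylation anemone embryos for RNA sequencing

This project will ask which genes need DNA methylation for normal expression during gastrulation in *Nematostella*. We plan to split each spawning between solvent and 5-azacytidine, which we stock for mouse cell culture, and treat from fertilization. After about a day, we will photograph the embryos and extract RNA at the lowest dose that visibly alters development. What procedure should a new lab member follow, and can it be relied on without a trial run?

The drug is a cytidine analog, and the animals are early *Nematostella* embryos. In these embryos, 5-azacytidine, decitabine and zebularine are highly toxic and remove little methylation. Choosing a dose by appearance would give you RNA from injured embryos that remain methylated.

1. Make GSK-3484862 the lead compound, at 5 µM for 25 hours from fertilization. This non-nucleoside inhibitor lowers methylation about sixfold while morphology and survival stay normal, so the planned selection rule would reject a treatment that works.
2. Pilot several doses beside other compounds, including zebularine. Match the solvent controls so that solvent effects are not credited to a drug.
3. Score cleavage, gastrulation, survival and organ formation. Count disorganized embryos separately from patterned larvae, because they represent different degrees of harm.
4. Measure global methylation in replicate batches by shallow enzymatic methyl sequencing. This is the essential step, since appearance cannot show loss. Add unmethylated and methylated spike-ins to check conversion.
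5. Report absolute loss (control minus treated) and relative loss (that difference divided by control), because either alone can mislead.
6. Weigh loss against harm. With no loss, change the compound, dose or timing. With loss and defects, toxicity is a confound, so seek a second method. With loss and normal development, size the study for that loss.
7. Measure methylation again in the main experiment, since those batches supply the RNA.
8. Before attributing expression changes to demethylation, check that the responding loci were methylated in controls and seek independent evidence, such as genetic disruption.

You need no trial to drop 5-azacytidine as the default or to choose the starting regimen, as both choices are established for this species and stage. You do need one to confirm the loss in your hands and size the study. Order GSK-3484862 and run the pilot before booking RNA sequencing.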